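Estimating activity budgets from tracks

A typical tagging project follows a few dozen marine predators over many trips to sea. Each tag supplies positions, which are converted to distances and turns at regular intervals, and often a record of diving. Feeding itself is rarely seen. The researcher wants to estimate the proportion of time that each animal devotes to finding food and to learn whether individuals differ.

A hasty analysis can report that an animal forages less when it merely searches more broadly. A pooled hidden Markov model offering only search and transit places some loose, winding search in transit. The effect ranges from negligible to substantial among individuals, so a uniform adjustment cannot remove it.

Before interpreting budgets, fit a second pooled model containing focused search, broad search and transit, identified by increasing step length and directional persistence. In both models, treat non-diving and unreliable intervals as known states, use gamma steps and zero-mean wrapped Cauchy angles, and try about 25 random starts.

Judge the models mainly from their distributions and mapped tracks, since BIC often prefers additional states. A useful third state leaves transit fast and directed, and typically links it to focused search in the transition matrix. An incoherent one should be dropped.

Finally, present each animal's focused, broad and total search, and establish which individual differences hold under both models. This comparison does not validate feeding, so both search states remain putative foraging without accelerometer or video evidence.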